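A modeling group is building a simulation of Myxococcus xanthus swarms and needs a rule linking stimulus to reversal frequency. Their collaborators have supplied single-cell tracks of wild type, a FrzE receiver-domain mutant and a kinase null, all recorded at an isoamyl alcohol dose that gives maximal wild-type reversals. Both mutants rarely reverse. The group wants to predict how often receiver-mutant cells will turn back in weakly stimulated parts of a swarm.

**1. What would a hasty simulation get wrong?**

It would treat the receiver as a required activator and predict long, uninterrupted runs under weak stimulation. The receiver is actually a brake. Its mutants reverse more than wild type at low stimulus and nearly stop at high stimulus, so the prediction would point the wrong way.

**2. What data should supply the rule?**

Titrate all three strains from zero through the wild-type plateau, sampling closely around half the plateau dose. Image about every 15 seconds for at least 10 minutes per cell. Divide direction changes confirmed by a fluorescent FrzS pole switch by tracked time. Let the mutant curve fall below wild type without forcing saturation, and take the crossover from these data, because it may shift with conditions.

**3. How can the group tell whether to model the collapse as too much signal?**

Delete the amplifier FrzZ from the receiver mutant. Excess signal predicts that high-dose reversals return, whereas insufficient signal predicts no rescue. Even with rescue, keep the rule empirical, since the molecular mechanism is unresolved.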